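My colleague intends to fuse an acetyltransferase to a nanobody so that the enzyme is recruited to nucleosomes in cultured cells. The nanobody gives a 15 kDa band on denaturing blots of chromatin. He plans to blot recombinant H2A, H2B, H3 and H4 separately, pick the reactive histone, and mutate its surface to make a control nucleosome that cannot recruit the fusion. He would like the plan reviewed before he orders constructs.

Every histone in this panel is separated from its natural partner, and the control design depends on one of them reacting alone. That may not happen. Chromatibody also gives a 15 kDa band, but it reproducibly binds H2A–H2B dimers and nucleosomes in ELISA without binding individual histones. Its preference for the dimer on blots is a qualitative observation that may not carry over to his clone.

He should add H2A–H2B and H3–H4 lanes, match the amount of each histone, and run the chromatin sample alongside. A reactive single histone would justify his original design. If all purified lanes are blank, he needs a native binding assay next.

If only a pair reacts, he should incubate each blotted subunit with its soluble partner and then probe. He should confirm that overlay by ELISA, coating subunits, complexes and mononucleosomes at 10 µg/ml. The nucleosome wells also test whether the site is accessible for recruitment.

I recommend holding the order until these results are in, and considering both histones for mutation if binding needs the pair.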